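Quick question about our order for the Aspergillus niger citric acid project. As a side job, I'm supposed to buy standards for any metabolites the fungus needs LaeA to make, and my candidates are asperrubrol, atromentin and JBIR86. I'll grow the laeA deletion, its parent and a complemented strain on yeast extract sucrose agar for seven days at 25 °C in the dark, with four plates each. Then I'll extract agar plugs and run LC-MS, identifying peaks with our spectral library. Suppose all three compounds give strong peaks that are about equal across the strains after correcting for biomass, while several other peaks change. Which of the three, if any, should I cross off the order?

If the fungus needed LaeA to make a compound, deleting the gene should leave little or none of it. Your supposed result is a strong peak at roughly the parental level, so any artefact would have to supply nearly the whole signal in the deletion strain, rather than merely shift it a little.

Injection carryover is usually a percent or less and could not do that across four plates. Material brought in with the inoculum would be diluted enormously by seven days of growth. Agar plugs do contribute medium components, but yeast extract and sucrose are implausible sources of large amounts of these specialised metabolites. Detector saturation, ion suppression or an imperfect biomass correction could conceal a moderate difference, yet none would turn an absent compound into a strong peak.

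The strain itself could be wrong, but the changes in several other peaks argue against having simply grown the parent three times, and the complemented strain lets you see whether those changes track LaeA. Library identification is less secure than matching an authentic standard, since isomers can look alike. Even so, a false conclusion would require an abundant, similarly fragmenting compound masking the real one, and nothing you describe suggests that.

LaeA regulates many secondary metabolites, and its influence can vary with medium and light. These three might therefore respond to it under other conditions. The standards are for a citric acid project, where cultures are usually much leaner than these plates. Would independence on yeast extract sucrose carry over? That agar strongly stimulates secondary metabolism, and biosynthetic clusters answer to nutrient signals as well as to LaeA. It could switch a pathway on without a regulator that is needed elsewhere. All twelve plates share that medium, so replication and complementation cannot exclude this, and the other changing peaks speak only for their own pathways.

This shows that the result is too narrow to remove a candidate, but not which compounds would behave differently. That part is known only from growing such mutants: these three tend to need LaeA on Czapek yeast autolysate (CYA) agar while appearing without it on yours. The mechanism is unknown and the evidence covers few strains, so your own need comparing.

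Cross off none on this result, because the rich agar may be hiding a requirement for LaeA. Grow the same three strains on CYA for seven days at 25 °C in the dark, and see which peaks disappear in the deletion and return with complementation.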